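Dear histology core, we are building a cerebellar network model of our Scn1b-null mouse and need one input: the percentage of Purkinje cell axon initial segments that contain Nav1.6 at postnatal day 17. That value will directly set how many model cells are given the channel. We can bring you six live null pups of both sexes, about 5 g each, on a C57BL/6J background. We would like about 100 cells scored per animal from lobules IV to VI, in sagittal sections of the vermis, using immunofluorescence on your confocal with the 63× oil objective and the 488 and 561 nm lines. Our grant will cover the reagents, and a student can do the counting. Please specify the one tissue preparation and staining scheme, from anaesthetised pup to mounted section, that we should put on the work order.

The percentage depends on a dark initial segment meaning that the channel is absent. Fluorescence actually reports accessible epitope, and sodium channels in the dense initial segment scaffold are readily masked by aldehyde crosslinking. Routine 4% paraformaldehyde with overnight postfixation therefore risks false negatives that would enter the model as biology. Unfixed tissue avoids masking but preserves the anatomy less well, which favours brief, light fixation.

A segment could also appear negative because it has left the section, so an independent marker must define the denominator. With two laser lines, the choice is between calbindin and ankyrin G. Calbindin identifies the cell but does not delimit the segment, whereas ankyrin G does, and Purkinje somata are recognisable by size and position. False positives could come from Nav1.1 if a pan-channel antibody were used, from endogenous mouse immunoglobulin, or from marker bleed-through. An isoform-specific antibody, non-mouse primaries and sequential scanning address these.

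The work order should specify deep terminal anaesthesia, a brief transcardial PBS flush, and perfusion with about 10 ml of fresh, cold 1% paraformaldehyde in phosphate buffer at roughly 2 ml per minute. The cerebellum is postfixed in the same solution for 30 minutes on ice, sunk in 30% sucrose at 4°C, frozen in OCT and cut into 25 µm sagittal vermis sections on charged slides. Sections are blocked for an hour in 10% goat serum with 0.3% Triton X-100, then incubated overnight at 4°C with knockout-validated rabbit anti-Nav1.6 and guinea pig anti-ankyrin G. After PBS washes, they receive cross-adsorbed goat anti-rabbit Alexa Fluor 488 and anti-guinea pig Alexa Fluor 568 for two hours, and are washed and mounted in antifade under number 1.5 coverslips. Segments arising from Purkinje somata are selected in the ankyrin G channel of sequential stacks before Nav1.6 is viewed.

Because the mutation could also lower Nav1.6 in neighbouring cells, an age-matched wild-type pup should be processed alongside, with nearly all its Purkinje segments staining before null negatives are accepted. Confidence in this light-fixation scheme is high, although the volumes and times are typical working values.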